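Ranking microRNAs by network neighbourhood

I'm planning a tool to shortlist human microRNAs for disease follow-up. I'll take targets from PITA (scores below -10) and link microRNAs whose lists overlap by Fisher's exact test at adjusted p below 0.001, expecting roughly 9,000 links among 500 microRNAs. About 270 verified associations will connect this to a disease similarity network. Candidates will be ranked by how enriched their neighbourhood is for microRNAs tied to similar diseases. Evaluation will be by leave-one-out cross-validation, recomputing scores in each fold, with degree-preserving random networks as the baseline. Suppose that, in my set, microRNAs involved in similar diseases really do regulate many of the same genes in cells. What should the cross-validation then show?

Let's trace what moves a withheld microRNA up the ranking. It rises when its neighbours are tied to similar diseases, and those neighbours come from overlap in predicted targets. With 9,000 links among 500 microRNAs, we average 36 neighbours, about 7% of the network, which leaves room for neighbourhoods to discriminate.

Could the choice of PITA hide the biology? Prediction algorithms disagree considerably about individual genes, and we would get somewhat different links from another one. But each link pools evidence over whole lists, and PITA draws on seed pairing and site accessibility, both of which matter in cells. To abolish the signal, its overlaps would have to be almost unrelated to real shared regulation. Long UTRs and base composition will add spurious links, but weakening the signal is much likelier than erasing it.

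What would we see if shared regulation told us nothing about disease? Well-studied or highly connected microRNAs could still rank well. The random networks retain degrees and annotations, so they capture much of that advantage, and their AUC may exceed 0.5. Recomputing the scores in each fold also stops the withheld association from voting for itself.

Paralogues are another source of signal, because they share seeds and are often reported together. Rewiring breaks those links, so they could account for part of our margin. Their shared targeting is real, however, so this mainly limits how well the performance carries over to unstudied families. Withholding whole families would measure that.

Given your supposition, we should see withheld associations ranking well above chance, with an AUC clearly higher than the degree-preserving baseline. We cannot predict the exact value, and diseases with few annotated relatives will fare worst. That result would support using the tool for shortlisting, with a second prediction algorithm as an optional robustness check.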